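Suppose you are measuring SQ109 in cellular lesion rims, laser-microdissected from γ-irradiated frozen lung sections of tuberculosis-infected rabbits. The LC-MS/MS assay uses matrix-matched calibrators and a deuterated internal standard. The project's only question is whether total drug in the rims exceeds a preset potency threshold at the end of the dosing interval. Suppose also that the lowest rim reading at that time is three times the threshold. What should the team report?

**1. When can SQ109 readings from such sections mislead?**

They mislead when you need the actual concentration or a comparison between tissues. Rims come out around ten times lower than homogenates of whole cellular lesions, and uninvolved lung around 2.5 times lower than its homogenates, despite the standards. Comparing the two requires first scaling each to its own homogenates.

**2. Could that gap overturn the answer here?**

No. The team asks only whether one tissue is above a fixed level, and every reading already clears it. Because microdissection reads low, a correction would move the values further above the threshold. Readings below the threshold would have been ambiguous, but there are none. No ratio between regions enters the decision, so the unequal gaps do not matter either.

**3. What analysis is needed?**

Apply the normal assay acceptance criteria and compare the readings directly with the threshold. Extra homogenates would not change the outcome. Present the values as measured by microdissection, and report that total SQ109 in the rims exceeds the threshold.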